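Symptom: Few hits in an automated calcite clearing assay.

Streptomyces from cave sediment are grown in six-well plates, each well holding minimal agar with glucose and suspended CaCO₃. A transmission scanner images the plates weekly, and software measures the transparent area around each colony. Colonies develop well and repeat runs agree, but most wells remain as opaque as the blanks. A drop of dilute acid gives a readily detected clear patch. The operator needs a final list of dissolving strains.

Possible cause: The acid check shows that the scanner can detect clearing, so examine the medium. Glucose can suppress dissolution by these organisms on a minimal base, even though it can promote dissolution on dilute nutrient agar. With sugar in every well, most dissolvers may be missed, and repeat runs will miss them again.

Remedy: Make the primary wells from minimal agar with 2 g/l CaCO₃ and no added sugar. Give each strain a matching well containing 5 g/l glucose, because a few may need it. Fill all wells to equal depth, include uninoculated wells of both media, and scan over four weeks at 28°C. Record colony growth separately from transparent area. List strains clearing either medium as hits, and describe the rest as showing no detectable dissolution on these two media.

Confirmation: Compare the number clearing only without glucose with the number clearing only with it. An excess of the former points to suppression. Make this check for each collection, because the evidence for the effect is narrow and its mechanism is unknown.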